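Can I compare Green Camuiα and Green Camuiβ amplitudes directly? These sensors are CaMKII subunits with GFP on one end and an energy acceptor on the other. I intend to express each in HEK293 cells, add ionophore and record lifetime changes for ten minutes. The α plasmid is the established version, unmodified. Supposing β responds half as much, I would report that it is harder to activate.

A lifetime measurement pools all the GFP in the region, whether it belongs to a full kinase complex, a loose subunit or a fragment. That matters here because Green Camuiβ yields a large fraction of undersized species in cleared HEK293 lysate, while the α sensor runs at full size. Their effect on amplitude has not been established, so a weaker response would not tell you that β is harder to activate.

Transfect separate wells with Green Camuiβ and with CaMKIIβ bearing only GFP. After 48 hours, sonicate and ultracentrifuge. Run both supernatants over a size-exclusion column, following GFP fluorescence, with GFP-CaMKIIα marking full complexes. Also probe a denaturing gel of supernatants and pellets for GFP.

Start with the gel, and resolve any cleavage before repeating. Mostly pelleted protein, or late elution of both β constructs, calls for a different extraction and a test of untagged β. If only the full-length sensor is late, new linkers or tag positions are the first things to try.

Use your α sensor as it is, and hold the comparison until β passes sizing and functional calibration.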